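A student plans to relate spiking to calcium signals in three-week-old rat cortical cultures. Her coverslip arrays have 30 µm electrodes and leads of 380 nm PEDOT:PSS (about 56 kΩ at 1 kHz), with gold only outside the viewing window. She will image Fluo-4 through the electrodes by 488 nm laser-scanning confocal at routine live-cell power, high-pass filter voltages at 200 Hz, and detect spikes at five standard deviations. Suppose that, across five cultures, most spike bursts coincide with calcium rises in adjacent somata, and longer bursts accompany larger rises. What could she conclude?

The main question is whether the optical and electrical recordings are independent, since a laser striking an electrode can generate photoelectric or photothermal voltages. A scanning beam crosses the electrode briefly on successive lines, so some of any such signal could pass a 200 Hz filter and be counted as spikes, or raise the noise enough to hide them.

To matter, the artefact would have to approach the detection threshold. For electrodes of about 56 kΩ, noise of a few microvolts is a reasonable rough estimate, putting the threshold at roughly 15 to 25 µV. Illuminated metal can exceed that, but here the gold lies outside the viewing window. PEDOT:PSS is a heavily doped conductor that absorbs only modestly at 488 nm and generates little photovoltage, and its large capacitance further reduces the voltage produced by any small photocurrent. At routine live-cell power, the residual signal is likely to stay within the noise.

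The supposed pattern also argues against an artefact. Laser pickup would repeat with the line and frame timing, whether or not the cells were active. It would not form irregular bursts that coincide with somatic calcium rises and lengthen as those rises grow, and Fluo-4 emission is far too weak to drive the electrode itself. Added noise could hide small spikes but could not create this relationship. Comparing a short stretch with the shutter open and closed would document the point.

She could therefore conclude that the electrodes record real neuronal bursts during imaging, that these bursts are accompanied by calcium rises in neighbouring somata, and that the size of the rise grows with burst duration, as expected when calcium accumulates over successive action potentials. Because cultures of this age burst synchronously and each electrode can sample several neurons, the conclusion applies to local burst activity, without assigning each spike to a particular soma.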